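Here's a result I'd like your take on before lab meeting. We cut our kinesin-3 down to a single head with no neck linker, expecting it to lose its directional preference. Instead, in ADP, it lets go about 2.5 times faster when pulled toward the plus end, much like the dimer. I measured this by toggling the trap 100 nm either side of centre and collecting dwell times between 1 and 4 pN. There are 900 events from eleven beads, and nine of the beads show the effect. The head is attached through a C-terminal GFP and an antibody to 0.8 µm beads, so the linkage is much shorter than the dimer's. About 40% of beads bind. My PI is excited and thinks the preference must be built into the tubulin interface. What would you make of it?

The asymmetry is plausible, but it doesn't yet place the preference in the tubulin interface. Toggling can itself create asymmetry, possibly because sudden loading changes how the bond breaks. To check whether yours does, hold the trap still and sweep the stage both ways at about 5 pN/s, with the dimer as a positive control. Keep attachments starting at zero force, convert rupture forces to off-rates using measured loading rates, and overlay your toggle rates for each direction. If they disagree, call the effect protocol dependent and vary the rise time.

My other concern is pulling geometry. A short tether on a 0.8 µm bead pulls steeply upward, so the head feels considerably more than your nominal force. Applied at an off-centre C-terminus, that load could peel the head off more easily one way. Move the attachment, say to a surface cysteine on the opposite side, and use a DNA handle a few hundred nanometres long at both sites to flatten the pull. If the ratio shifts or reverses, leverage matters. If it survives both changes and slow ramps, your PI has a strong case.

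Before lab meeting, plot lifetime against measured force in each direction, and bootstrap by bead, including all eleven. Check that polarity was assigned independently, since this head can't walk, and that the effect follows oppositely oriented microtubules, which excludes a trap offset. At 40% binding, Poisson statistics give roughly a quarter of active beads multiple heads, although few could reach together, so repeat some below 20%.

I'd present it as "directional release under trap jumps persists without the neck linker", with slow ramps next.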